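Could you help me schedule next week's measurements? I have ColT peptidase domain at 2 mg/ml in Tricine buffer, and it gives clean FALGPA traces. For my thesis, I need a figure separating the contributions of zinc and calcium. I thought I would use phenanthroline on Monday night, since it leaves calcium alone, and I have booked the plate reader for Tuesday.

On Monday, refrigerate enzyme with 10 mM EDTA, plus a chelator-free control. Phenanthroline sounds milder, but what it takes overnight will not return with either metal or both.

On Tuesday, desalt and divide each sample among no addition, 10 µM ZnCl₂, 10 mM CaCl₂, and the mixture. Wait 30 minutes at 4 °C, then assay in matching buffers, scaling to the fully supplemented control. Anticipate appreciable starting activity that climbs a few-fold only with the mixture.

Because other groups' outcomes vary, include a small phenanthroline arm to confirm the difference yourself.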